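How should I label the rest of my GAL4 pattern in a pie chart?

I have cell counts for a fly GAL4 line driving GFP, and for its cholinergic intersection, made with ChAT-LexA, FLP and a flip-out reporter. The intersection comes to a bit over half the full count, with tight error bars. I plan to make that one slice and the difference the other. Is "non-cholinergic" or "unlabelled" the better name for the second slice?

Neither is justified yet, because you have not shown that the first slice fits inside the pie. Your counts come from different genotypes and reporters, and a flip-out intersection can label many cells absent from the counted parent pattern. Each one enlarges your first slice and wrongly removes a cell from the second. Tight error bars cannot reveal this.

As a check, count the GABAergic and glutamatergic intersections under matched conditions and sum all three. A clear excess over the parent means overlap or outside cells, and GABA staining of the intersections helps distinguish them. A matching sum could still hide offsetting gains and losses. Also compare anatomy and inspect controls without FLP. How often lines have this problem is not well established.

To get your chart, perform ChAT in situ hybridisation in the parent GFP flies. Within each brain, score GFP cells as ChAT-positive or ChAT-negative and divide each count by the GFP total. Otherwise, draw separate dot plots labelled by genotype, showing spread and sample size.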